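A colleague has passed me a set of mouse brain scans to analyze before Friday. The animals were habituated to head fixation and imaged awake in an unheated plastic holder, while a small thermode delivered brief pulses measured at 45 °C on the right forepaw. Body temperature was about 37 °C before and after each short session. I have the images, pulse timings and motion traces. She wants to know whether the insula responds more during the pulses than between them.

Could anything be heating the skin between pulses? That happens when an anesthetized mouse depends on a warm floor to hold its core temperature, because the small area supplying the missing heat can become painfully hot. These mice were awake and maintained their own temperature in an unheated holder, so there was no heater to create a hot spot.

I will run the usual analysis. I will fit the pulse timings with motion regressors, exclude badly displaced frames, extract one insular estimate per mouse and test those estimates across animals.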